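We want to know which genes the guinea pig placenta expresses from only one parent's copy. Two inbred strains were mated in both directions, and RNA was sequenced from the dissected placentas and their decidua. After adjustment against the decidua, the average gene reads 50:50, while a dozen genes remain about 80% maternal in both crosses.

Let maternal cells supply a fraction f of a biallelic gene's transcripts. Its maternal share is then f + (1 − f)/2 = (1 + f)/2 in either cross, so f = 0.6 yields 80%.

The adjustment estimates f from average decidua. However, the cells clinging to the placenta come from the thin invasion interface, which that reference dilutes. Their specialized genes therefore stay undercorrected while the average balances.

Locate the twelve transcripts in situ, then measure their alleles in cultured or genotype-verified trophoblast. Until then, report their imprinting as unresolved.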